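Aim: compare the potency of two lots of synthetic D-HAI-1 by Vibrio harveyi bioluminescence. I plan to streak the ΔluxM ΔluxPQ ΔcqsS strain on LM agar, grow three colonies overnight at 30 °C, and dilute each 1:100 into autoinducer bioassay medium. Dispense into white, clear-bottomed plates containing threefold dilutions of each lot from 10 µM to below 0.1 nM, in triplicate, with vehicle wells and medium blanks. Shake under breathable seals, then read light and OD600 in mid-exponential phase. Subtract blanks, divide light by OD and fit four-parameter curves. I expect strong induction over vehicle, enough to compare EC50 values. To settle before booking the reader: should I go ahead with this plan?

Light in this strain reports how far LuxN has switched from kinase to phosphatase, provided the cells have enough oxygen and energy to run luciferase. Without HAI-1, LuxN keeps LuxO phosphorylated, LuxR stays low and the cells are dim. If a lot were inactive, we should therefore see a flat curve at the vehicle level.

Could anything else turn the light on? Deleting luxM removes endogenous HAI-1. The cells still make AI-2 and CAI-1, but their receptors are gone, which also removes two kinases that could otherwise oppose induction. A 1:100 dilution might carry over signal and luciferase from a bright wild-type overnight, but this strain should remain dim even when dense, so we have no reason to dilute further.

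Could anything hide a response? The D label might suggest an inactive lactone enantiomer, but in this name it conventionally describes the hydroxybutanoyl side chain of the natural signal. Lactone hydrolysis should be modest over a few hours near neutral pH and similar for both lots. Shaking under breathable seals supplies oxygen, while reading in mid-exponential phase and dividing by OD limits the effects of growth differences. Clear bottoms can leak some light between wells, but the white walls limit this, and a small leak would mainly lift the baseline while barely moving the midpoint.

Finally, we need both plateaus for the fit. With an EC50 of roughly nanomolar to tens of nanomolar, a series from 10 µM to below 0.1 nM should capture them, and threefold steps place several points on the slope. A lot containing less active compound should shift its curve to the right.

I am fairly confident that the risk of weak induction or a misleading potency comparison is low with this strain and design. Go ahead as planned.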